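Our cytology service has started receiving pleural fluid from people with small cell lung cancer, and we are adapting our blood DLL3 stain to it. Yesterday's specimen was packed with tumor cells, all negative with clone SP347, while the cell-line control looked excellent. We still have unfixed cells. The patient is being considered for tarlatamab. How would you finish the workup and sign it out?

Sign it out as "DLL3 cytoplasmic epitope not detected; tarlatamab binding undetermined," and test the remaining cells. Stain some, unpermeabilized, with a validated extracellular antibody. From the rest, amplify and sequence the transcript's tail-encoding region beside a stain-positive control.

Your clone reads the tail, which splicing may alter even in a tumor that responds to the drug. Cell-line controls cannot flag this. Surface staining with altered splicing suggests a false negative, while two negative stains with scant transcript suggest low expression. Evidence is limited and this approach is clinically unvalidated, but yesterday's stain alone should not bar treatment.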